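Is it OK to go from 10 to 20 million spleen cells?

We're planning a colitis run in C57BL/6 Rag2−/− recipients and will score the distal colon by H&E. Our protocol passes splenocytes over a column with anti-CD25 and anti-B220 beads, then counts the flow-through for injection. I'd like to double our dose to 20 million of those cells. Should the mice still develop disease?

Yes, that preparation causes colitis at both 10 and 20 million cells.

The time to worry about doubling is when CD25+ cells are the only thing you remove. With that mixture, moving from 20 to 40 million takes recipients from severe disease to normal colons. Three ingredients must coincide for this to happen: around 6 million conventional CD4 cells, the Foxp3+ Tregs that a CD25 reagent misses, and B cells. Take away any one and the protection is lost.

Your anti-B220 beads take away the B cells. Since you count after the column, your suspension is richer in T cells than whole spleen, and 20 million will deliver about as many as the protective whole-spleen dose does. Without B cells, those T cells simply cause disease. Nobody needs to settle how the protection works to rely on that, and you don't need an extra pilot to look for it.

Check the flow-through as you normally would, watch the animals closely with humane endpoints in place, and go ahead with 20 million intravenously.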